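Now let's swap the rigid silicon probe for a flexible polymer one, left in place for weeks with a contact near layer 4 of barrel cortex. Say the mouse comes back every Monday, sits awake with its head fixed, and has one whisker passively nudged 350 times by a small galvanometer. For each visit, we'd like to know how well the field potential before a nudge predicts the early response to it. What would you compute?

These traces arise as summed local currents, with each response riding on waking activity, just as on silicon. So the same problem applies: the textbook ratio, 1–5 Hz over 1–50 Hz power, understates predictability. Tuning the numerator raises held-out variance explained by about half. Every Monday, put aside 30% of trials. On the rest, combine that contact's prestimulus voltage with the ratio, and cross-validate upper limits from 5 to 40 Hz. You'll typically land near 27. Keep that visit's winning band, and report its score on the trials you put aside.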